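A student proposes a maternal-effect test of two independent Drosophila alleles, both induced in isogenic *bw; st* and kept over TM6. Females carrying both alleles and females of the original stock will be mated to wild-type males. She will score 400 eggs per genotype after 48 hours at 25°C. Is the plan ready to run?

**Model answer**

Unrelated induced mutations are the usual worry, but combining independent alleles should complement them.

The weakness is reliance on one inbred stock to represent normal function. Such stocks accumulate changes unrelated to their purpose, which get read as results. Standard fission yeast strains, for instance, can acquire an antidote that makes a spore-killing gene seem inactive. Here, a poorly hatching control would make a harmful mutation seem harmless.

The plan is not ready, because only about half the eggs of *bw; st* mothers may hatch, the others apparently stopping before the first division ends. She should also test TM6 sisters, which mask recessive background defects, and compare the two controls first. If they disagree, she should stage DAPI-stained embryos about 50 and 90 minutes after laying. After analysing them with and without first-cycle arrests, she needs the controls to agree and the mutant to differ from each.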